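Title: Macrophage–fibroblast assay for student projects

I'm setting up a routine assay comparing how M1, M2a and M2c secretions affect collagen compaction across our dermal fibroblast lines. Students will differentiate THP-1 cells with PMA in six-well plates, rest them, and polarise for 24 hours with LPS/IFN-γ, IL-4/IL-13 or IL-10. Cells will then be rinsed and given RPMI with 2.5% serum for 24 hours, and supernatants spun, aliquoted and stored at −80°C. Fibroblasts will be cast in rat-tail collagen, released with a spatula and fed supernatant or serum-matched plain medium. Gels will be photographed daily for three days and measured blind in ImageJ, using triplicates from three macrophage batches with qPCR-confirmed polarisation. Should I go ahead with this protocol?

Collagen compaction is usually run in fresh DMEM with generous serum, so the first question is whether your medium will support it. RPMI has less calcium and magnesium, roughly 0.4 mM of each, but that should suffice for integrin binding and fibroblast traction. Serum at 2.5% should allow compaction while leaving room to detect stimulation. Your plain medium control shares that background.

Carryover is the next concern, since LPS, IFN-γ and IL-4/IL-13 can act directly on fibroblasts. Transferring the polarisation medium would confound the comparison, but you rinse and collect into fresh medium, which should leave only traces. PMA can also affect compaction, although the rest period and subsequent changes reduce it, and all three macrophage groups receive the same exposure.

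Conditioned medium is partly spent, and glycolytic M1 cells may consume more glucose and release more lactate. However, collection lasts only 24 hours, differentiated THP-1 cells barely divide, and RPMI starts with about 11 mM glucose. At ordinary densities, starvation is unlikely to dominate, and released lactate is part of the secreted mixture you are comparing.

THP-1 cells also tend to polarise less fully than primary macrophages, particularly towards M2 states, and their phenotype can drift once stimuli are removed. How much of each subset's characteristic output will remain on the second day, then? Your qPCR confirms that polarisation occurred, but says little about protein released after the rinse. The response to LPS is fast and self-limiting, with TNF-α in particular secreted mostly in the first several hours. You would pour that away and collect from cells that are no longer stimulated. Since such cytokines act on fibroblasts, M1 medium could lose much of what sets it apart from M2a and M2c. All three might still differ from plain medium, so the assay would appear to work while understating the differences you want to compare.

Simply collecting earlier would bring back the carryover problem, so it needs its own control. I would make two changes. Collect the 0–24 hour medium before rinsing and test it beside the later collection, with both at 2.5% serum. Then compare each early medium with the same polarising agents incubated without cells for 24 hours, to see how much of its effect requires the macrophages.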